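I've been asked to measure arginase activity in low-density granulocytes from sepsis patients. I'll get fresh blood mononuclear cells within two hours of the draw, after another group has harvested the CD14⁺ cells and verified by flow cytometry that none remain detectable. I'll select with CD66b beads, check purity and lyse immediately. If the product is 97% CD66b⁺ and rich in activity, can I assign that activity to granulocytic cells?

The obvious concern is granulocytes deteriorating in stored blood, but these arrive within two hours.

I pause longer over letting one antigen name the product, since a marker can have carriers that nobody originally surveyed. A mouse GFAP-CreER line meant for glia, for instance, also deletes genes in a few skin vessel cells. In sepsis, CD66b beads can pick up CD66b-low CD14⁺ monocytic cells, which pad the purity figure and have their properties attributed to the CD66b-high granulocytes.

But that requires those cells to be in the tube when the beads go in. They are CD14⁺, and each of my samples will already have had its CD14⁺ cells removed, with their absence confirmed independently of CD66b.

So I could assign the activity to the granulocytic cells. I'll select, check purity and run the assay as planned.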